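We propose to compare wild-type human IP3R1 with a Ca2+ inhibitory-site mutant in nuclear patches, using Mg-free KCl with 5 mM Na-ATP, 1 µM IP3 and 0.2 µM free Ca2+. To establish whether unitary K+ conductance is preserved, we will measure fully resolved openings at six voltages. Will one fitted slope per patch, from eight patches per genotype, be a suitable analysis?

I paused over the ATP, since flooding a protein with one modulator can disguise altered regulation by another. At this concentration, an IP3R1 mutant with weakened Ca2+ inhibition can close as readily as wild type.

That misleads only when the conclusion rests on how much of the time the channel is open. Yours rests on how much current passes while it is open. A gating defect may well go unseen, but that won't change the height of a fully resolved opening.

Keep the solution, which should give plenty of events. Fit current against voltage for each patch, treat patches as the replicates, and report the conductance difference with its confidence interval.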